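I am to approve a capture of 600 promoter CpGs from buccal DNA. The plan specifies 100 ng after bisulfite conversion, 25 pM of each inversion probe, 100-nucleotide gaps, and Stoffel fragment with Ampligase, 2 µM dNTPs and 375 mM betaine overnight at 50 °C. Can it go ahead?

I see a forceful setting with no gentler comparison. Forcing a step can produce more of the wrong structure. Light-curable peptide fibres are an example: acidifying them until they gel can weaken polymerisation, probably because the molecules pack unsuitably.

My forcing agent is dNTP. Faster filling might favour empty or chimeric circles, and I would blame the probes for the missing CpGs.

Inserts can fall as dNTP rises, so Km is no basis for this choice. I'll start at 5–50 nM for 16 hours at 50 °C. Because labs disagree, I'll sequence a pilot of 5, 50 and 500 nM beside the planned mix, and approve whichever combines a high insert fraction with the best coverage. Until the panel is balanced, I'll count on only about 300 targets.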